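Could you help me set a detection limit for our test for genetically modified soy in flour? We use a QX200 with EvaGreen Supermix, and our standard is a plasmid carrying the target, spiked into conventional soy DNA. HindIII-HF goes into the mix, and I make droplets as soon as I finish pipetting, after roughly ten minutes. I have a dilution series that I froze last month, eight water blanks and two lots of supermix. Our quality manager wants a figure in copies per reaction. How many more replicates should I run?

Before spending wells on replicates, find out whether your standard is linear when it enters the droplets. HindIII-HF can leave plasmid mostly supercoiled in this supermix at room temperature. Supercoiled template can amplify poorly, giving intermediate droplets and low counts that would distort your limit.

1. Confirm from the map that HindIII cuts the plasmid once, outside the amplicon.
2. Assemble two 22 µL tubes containing 1× supermix, 5.5 U of enzyme and about 140 ng of plasmid. Keep this concentrated material away from your trace-testing area. Hold one at room temperature and one at 37 °C for 15 minutes.
3. Run both on agarose with uncut plasmid and plasmid digested in the enzyme's own buffer. Look for the fast supercoiled band to give way to the full-length linear band.
4. Use a condition that matches the digested control, most likely 37 °C before droplet generation. That expectation rests on limited evidence, so let your gel decide. If both fail, change enzymes or digest separately and dilute in. Check that warming adds no positives to blanks.
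5. Replace last month's dilutions. Dilute plasmid frozen in ordinary tubes can lose most of its measurable copies over several weeks, and cutting will not bring them back. Remeasure the stock fluorometrically, dilute afresh and use it within four days.
6. With the final protocol, run about 60 blanks containing conventional soy DNA, since water lacks your samples' background. Sort the results in ascending order. The limit of blank lies at rank 0.95n + 0.5, so for 60 blanks you average the 57th and 58th values.
7. Run several low concentrations, perhaps five levels with twelve replicates each. The detection limit is approximately the limit of blank plus 1.65 times their pooled standard deviation, all in copies per reaction.

Repeat the blanks for your second lot, because blank limits may differ severalfold.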